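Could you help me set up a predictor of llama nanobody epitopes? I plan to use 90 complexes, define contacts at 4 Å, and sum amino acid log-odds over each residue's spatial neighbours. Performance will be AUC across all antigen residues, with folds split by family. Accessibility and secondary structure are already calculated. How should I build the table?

Your choice of reference group decides which differences the score can learn. If you narrow it to negatives that resemble the positives, the score forgets how to reject the easy negatives, although the test still awards credit for them.

Your easy negatives are core residues. With conventional antibodies, summed log-odds owe much of their power to surface-versus-core composition, so an exposed-only background lowers all-residue AUC, and adding an exposure term doesn't fully repair it. I suspect nanobodies behave similarly, though that needs checking.

Start with every non-epitope residue in the background, buried ones included. Within each training fold, down-weight redundant sequences, add pseudocounts, and take the log of each amino acid's epitope frequency over its background frequency. Sum spatially, then blend in exposure with a tuned weight. Run an exposed-only table through identical folds, pair the AUCs by family, and keep the full background unless the filtered version wins.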